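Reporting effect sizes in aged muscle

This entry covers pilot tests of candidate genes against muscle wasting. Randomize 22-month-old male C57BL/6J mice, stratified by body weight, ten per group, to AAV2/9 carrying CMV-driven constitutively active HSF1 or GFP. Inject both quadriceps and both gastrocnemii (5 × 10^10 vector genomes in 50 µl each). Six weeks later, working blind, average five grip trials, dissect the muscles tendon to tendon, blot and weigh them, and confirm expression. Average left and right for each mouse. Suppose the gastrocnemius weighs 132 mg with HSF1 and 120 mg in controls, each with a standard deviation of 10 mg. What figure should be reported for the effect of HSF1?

A balance responds to everything in the dissected muscle, including fibre protein, water, fat and inflammatory cells. If HSF1 did nothing, both groups would still have received the same needle injury, fluid volume, capsid and vector dose, so their weights should be similar. The injected fluid clears long before six weeks, and acute injury should have largely resolved.

The remaining concern is that GFP itself might shrink the control muscles, since it is a foreign protein and can be harmful at high expression. To explain the whole difference, it would have to reduce a 132 mg muscle to 120 mg, a loss of about 9%. This is an ordinary intramuscular dose, and AAV-delivered GFP is generally well tolerated in C57BL/6 muscle over this interval, so a loss that large is unlikely. Mild inflammatory swelling in controls would instead narrow the gap. GFP is therefore a reasonable comparator.

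The difference is 132 − 120 = 12 mg, or 10% of the control mean. With left and right averaged, there are ten independent values per group, giving a standard error for the difference of 10 × √(2/10), or about 4.5 mg. With 18 degrees of freedom, the 95% confidence interval is about 2.6 to 21.4 mg.

The result should be reported as a 12 mg, or 10%, greater gastrocnemius wet mass with active HSF1 than with GFP at six weeks, with a 95% confidence interval of roughly 3 to 21 mg. The corresponding standardized effect, Cohen's d, is 1.2.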